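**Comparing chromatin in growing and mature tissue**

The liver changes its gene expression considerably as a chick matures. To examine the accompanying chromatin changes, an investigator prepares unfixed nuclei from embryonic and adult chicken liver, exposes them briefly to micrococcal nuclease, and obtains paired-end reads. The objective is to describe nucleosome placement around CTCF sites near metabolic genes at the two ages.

A hurried analysis may report a nucleosome on the motif where the protection actually comes from bound factor. Occupied CTCF sites can release fragments of about 122–137 bp, with some longer still, and these leak into the customary 130–200 bp window.

The remedy exploits the linker DNA that mild digestion leaves on nucleosomes. Build the flanking profile from 162–188 bp fragments, exclude 138–161 bp despite its canonical 147 bp cores, and give 122–137 bp its own track. Hold these ranges constant between similarly digested samples. For each track, tally midpoints in 10 bp bins, smooth across three, and divide by the regional average. Bound sites should show a short-fragment peak between long-fragment arrays.

Published observations disagree, so verify the ranges in each new tissue. On a graph of length against distance from the motif, drawn for the most strongly bound sample, the central cluster should fade below the nucleosome cutoff.

Size alone cannot establish composition, because fragile nucleosomes may also contribute central fragments. Perform H3 ChIP after mild and stronger digestion, and CTCF ChIP at both ages, before identifying the particle or concluding that binding is lost.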